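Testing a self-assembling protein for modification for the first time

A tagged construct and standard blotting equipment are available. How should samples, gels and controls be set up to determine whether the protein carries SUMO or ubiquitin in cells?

Use a denaturing tag pulldown and blot for the modifiers, since SDS-resistant oligomers can mimic conjugates on a tag blot.

Boil whole cells in 1% SDS with 20 mM fresh N-ethylmaleimide and protease inhibitors, sonicate, and dilute tenfold into Triton buffer before immunoprecipitating. For His tags, use nickel resin in 6 M guanidine, then wash in 8 M urea.

Run reduced inputs and eluates on 4–12% gels, keeping the wells for transfer. Probe separately for the tag, ubiquitin, SUMO1 and SUMO2/3. Each ubiquitin adds about 8 kDa and each SUMO 15–20, whereas oligomers run near multiples of the monomer.

Surviving oligomers may hide modifier epitopes even when the tag is detectable. If they blot negative, incubate some eluate longer in reducing 2× SDS buffer until monomer replaces oligomer, then probe beside the original.

Include untagged cells and an MG132 sample (10 µM, four hours). Confirm candidates by their loss with SENP2 or USP2 on washed beads. If nothing appears, coexpress differently tagged SUMO or ubiquitin.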